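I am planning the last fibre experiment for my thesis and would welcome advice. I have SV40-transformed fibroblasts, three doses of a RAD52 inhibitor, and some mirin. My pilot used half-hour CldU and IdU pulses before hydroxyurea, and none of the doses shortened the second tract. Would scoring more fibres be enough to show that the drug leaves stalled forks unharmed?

More scoring will not help if the drug lets MRE11 remove just one nascent strand, since the remaining strand keeps each tract looking whole. Build S1 nuclease into the experiment to cut that strand away.

After hydroxyurea, permeabilise duplicate dishes for each dose and vehicle. Give one 20 U/mL S1 and the other buffer, incubate for 30 minutes at 37°C, then spread. Drug-induced shortening that only S1 uncovers suggests degradation, provided 50 µM mirin during the stall prevents it. This RAD52 effect is not widely tested, so confirm it across separate cultures.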